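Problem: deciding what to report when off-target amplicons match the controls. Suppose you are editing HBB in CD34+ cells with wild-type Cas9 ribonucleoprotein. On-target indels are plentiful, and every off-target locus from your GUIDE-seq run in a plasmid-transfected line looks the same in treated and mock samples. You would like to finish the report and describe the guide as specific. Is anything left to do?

Diagnosis: The assessment is incomplete. A guide that does edit off target can give exactly this pattern, with its indels lying at predicted sites absent from the cell-line list. Reading the same amplicons more deeply will not reveal them.

Action: Search the genome for similar sequences, for example with COSMID set to at most three mismatches over the PAM-proximal 19 bases. Add all the candidates to your existing panel, even those that are unedited in the line. Deep-sequence the expanded panel in replicate CD34+ samples prepared under your treatment conditions, aiming to resolve frequencies well below 1%. Treat any consistent excess over the same donor's mock as editing.

Resolution: If all the off-target loci remain at background, report that no indels were detectable at those loci, and name the nuclease and detection limit. If any is edited, do not count on trimming the guide to 19 nucleotides, which can leave such editing detectable. Move to high-fidelity Cas9, run the expanded panel again and verify that HBB editing is still adequate.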